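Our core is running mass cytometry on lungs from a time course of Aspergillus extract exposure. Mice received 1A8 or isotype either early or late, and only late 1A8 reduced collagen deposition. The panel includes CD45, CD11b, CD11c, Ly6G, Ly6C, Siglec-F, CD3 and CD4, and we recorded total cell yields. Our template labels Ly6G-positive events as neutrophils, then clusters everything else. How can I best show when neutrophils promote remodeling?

Take Ly6G out of your cell assignments and count eosinophils in each treatment window. In allergic lungs they can express Ly6G and be depleted by 1A8, so your late effect might reflect when eosinophils accumulate. Your template can mislabel them as neutrophils in controls, while bound 1A8 hides the marker in treated mice.

Recluster all leukocytes using the remaining markers, and find the CD11b-positive, Siglec-F-positive, CD11c-low population. You have no side scatter, so confirm identities with cytospins from matched samples. Convert frequencies to absolute numbers using your yields. Then compute 100 × (1 − treated count / isotype count) for the percent loss of eosinophils, neutrophils and CD4 T cells.

Eosinophil Ly6G is not well mapped across models. Check it in your inflamed isotype animals against a panel omitting that antibody.

Wherever eosinophils drop, repeat that window with anti-CCR3 and a matching isotype, requiring equal or greater eosinophil removal and preserved neutrophils. If collagen is unaffected, a neutrophil role gains support. If it also decreases, try late 1A8 in eosinophil-deficient animals before naming the responsible cell.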